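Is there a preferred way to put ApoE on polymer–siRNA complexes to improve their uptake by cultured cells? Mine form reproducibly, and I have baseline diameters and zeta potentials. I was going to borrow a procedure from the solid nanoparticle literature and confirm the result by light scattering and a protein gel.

Skip the polysorbate 80 precoat those procedures use. It can abolish polyplex uptake while diameter and charge look fine and your gel shows extra ApoE, so both checks would mislead you. Simply incubate the formed complexes with ApoE, starting at 12.5 µg/mL, for one hour at room temperature. Judge them against uncoated complexes by knockdown and by flow cytometry after trypan blue quenching. Expect a small improvement with PEI and a bigger one with a hydrophobic polymer. The evidence covers few systems, so verify this in your cells.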